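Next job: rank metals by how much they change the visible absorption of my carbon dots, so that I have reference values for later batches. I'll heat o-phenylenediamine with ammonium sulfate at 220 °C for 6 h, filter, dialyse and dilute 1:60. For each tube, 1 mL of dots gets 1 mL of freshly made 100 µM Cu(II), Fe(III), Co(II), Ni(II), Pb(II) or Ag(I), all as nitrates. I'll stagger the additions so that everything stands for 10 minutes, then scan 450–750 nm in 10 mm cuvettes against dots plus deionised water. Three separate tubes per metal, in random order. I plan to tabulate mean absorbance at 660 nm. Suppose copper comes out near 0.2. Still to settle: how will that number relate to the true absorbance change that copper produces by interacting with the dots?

Let's go through what is in the cuvette, starting with the salts, since several are coloured and our reference contains none. After mixing, each metal is at 50 µM. Aqueous copper has an absorption coefficient of roughly 10 per molar per centimetre or less at 660 nm, so we get at most about 0.0005. To supply 0.2, it would need a coefficient of 4,000. Cobalt and nickel are similarly negligible, hydrolysed iron absorbs mainly at much shorter wavelengths, and nitrate is transparent here.

What else do the salts bring? They add some acidity to an unbuffered mixture, which could alter protonation of the dots. Copper at this level is only weakly acidic, and protons released when it binds are part of the interaction we want. Iron hydrolyses more strongly, so its entry may include a pH contribution, but that doesn't undermine copper's. Dilute nitrate is neither an effective ligand nor an effective oxidant. Dialysis and dilution should leave little ammonium sulfate or free diamine to react, and the water in our reference matches the dilution of the dots.

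Could we be counting scattered light? Even if all the copper precipitated, we would have only about 5 mg/L of hydroxide, too little to plausibly give 0.2 at this wavelength. Copper could also cluster the dots, but small clusters of dilute, strongly absorbing particles mostly absorb. Scattering near 0.2 would mean noticeable haze and a raised baseline across our scan, and nothing described gives us reason to expect that.

So we should take about 0.2 as a good measure of the absorbance change that copper produces with the dots, with no meaningful correction for the salt's own colour. The dots' starting absorbance is already subtracted. We can tabulate it as the change at 660 nm for 50 µM copper after 10 minutes, with a 10 mm path and a final dot dilution of 1:120, and compare later batches under those conditions.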